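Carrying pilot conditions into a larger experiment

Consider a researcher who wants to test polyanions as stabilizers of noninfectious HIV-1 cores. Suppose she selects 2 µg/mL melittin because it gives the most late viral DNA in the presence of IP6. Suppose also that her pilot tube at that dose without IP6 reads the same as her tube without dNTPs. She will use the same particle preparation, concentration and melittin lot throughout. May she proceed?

The telling detail is that late DNA falls to background when IP6 is left out. Doses under about 2.5 µg/mL melittin can sometimes sustain synthesis without added IP6, which is why yield alone is a poor guide for stability work. Her pilot shows that this is not happening: synthesis is strong with the stabilizer and undetectable without it. Since her materials and particle concentration will stay the same, she has no reason to raise the dose. She should keep 2 µg/mL and go on to test the polyanions.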